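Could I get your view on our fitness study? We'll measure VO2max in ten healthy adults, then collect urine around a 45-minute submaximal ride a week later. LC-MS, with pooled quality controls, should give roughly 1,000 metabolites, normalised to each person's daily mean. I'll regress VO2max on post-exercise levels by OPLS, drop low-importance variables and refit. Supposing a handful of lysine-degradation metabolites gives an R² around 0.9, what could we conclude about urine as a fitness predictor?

The main question is how often your procedure would produce that fit if urine carried no fitness information. With ten people, a correlation of about 0.77 in either direction arises by chance 1% of the time. Among 1,000 metabolites, you would expect roughly ten that each explain 60% or more of the variance. Keeping the best few and refitting can readily give an R² of 0.9, so chance is large enough to explain your whole result. Pooled quality controls only check analytical stability, and cross-validation after selection remains optimistic because the held-out people helped choose the variables.

The shared pathway might seem reassuring, but related metabolites often move together, so one accidental correlation can bring several along. Normalising to each person's daily mean also makes these predictors relative changes, which can reflect meal timing or exercise intensity.

You could conclude only that lysine degradation is a candidate for follow-up. The fit would neither establish nor exclude urine as a fitness predictor. Shuffle the VO2max values and repeat the entire procedure, including selection, and I expect similar fits will appear often. Report prediction error with selection repeated inside each cross-validation fold, then test a fixed model in a larger, independent group against age, sex and body mass alone.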